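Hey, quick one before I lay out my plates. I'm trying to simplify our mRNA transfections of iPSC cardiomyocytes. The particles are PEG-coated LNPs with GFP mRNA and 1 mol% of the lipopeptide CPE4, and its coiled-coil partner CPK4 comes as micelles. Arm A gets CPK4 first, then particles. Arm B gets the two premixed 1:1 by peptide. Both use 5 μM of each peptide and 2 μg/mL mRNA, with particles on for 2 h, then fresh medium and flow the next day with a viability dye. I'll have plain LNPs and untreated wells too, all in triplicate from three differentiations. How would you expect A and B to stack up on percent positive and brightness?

E4 and K4 pair into a coiled coil, and each has a cholesterol anchor that can move between micelles and membranes. In A, CPK4 inserts into the cells and captures particles. In B, it loads onto the particles first, bringing extra anchors and a lysine-rich, membrane-binding peptide, so it can still promote contact with cells.

Could premixing clump the particles? That needs K4 on one particle to bridge to E4 on another. But CPK4 arrives as small micelles that can redistribute, with partners available on the same particle, and the PEG coat resists close contact. Some small clusters may form, but those can still reach a monolayer and be taken up, so I wouldn't expect a fresh mix to lose much activity over 2 h.

I'd expect both arms to clearly beat plain LNPs, with B roughly matching A on percent positive and brightness. B could be brighter, since all its CPK4 is present alongside the particles, though that ranking is less certain. Lay out the plates as planned, as premixing should be a workable shortcut.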